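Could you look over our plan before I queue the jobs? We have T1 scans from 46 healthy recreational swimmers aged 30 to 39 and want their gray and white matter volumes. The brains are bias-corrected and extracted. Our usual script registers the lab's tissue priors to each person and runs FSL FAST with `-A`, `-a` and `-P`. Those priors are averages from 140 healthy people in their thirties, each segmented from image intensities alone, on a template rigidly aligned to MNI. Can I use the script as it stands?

Yes, run it unchanged. Lab priors need rebuilding when the segmentations behind them were seeded with standard MNI priors. That seeding can bias FAST even if it only supplies the starting point, and averaging preserves some of the shared error. Your source scans were segmented from intensities alone, so they had no such bias to pass on. Rigid alignment to MNI merely positioned the template. The priors also match your swimmers' ages, and the script already applies them at initialization and, through `-P`, in the final classification. Inspect the registrations as usual and collect your volumes.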